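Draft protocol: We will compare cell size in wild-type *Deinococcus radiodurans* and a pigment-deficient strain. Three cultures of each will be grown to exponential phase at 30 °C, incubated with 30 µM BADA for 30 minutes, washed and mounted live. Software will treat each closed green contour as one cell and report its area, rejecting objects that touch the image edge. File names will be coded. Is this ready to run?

Comments: The software takes the limits of a stain to be the limits of a cell. This works only if every boundary takes the stain. Wherever a partition goes unmarked, the compartments on either side are merged, and the resulting object can look perfectly convincing.

Here the partition is the septum between sisters. Missing it would inflate areas and lower counts, and a strain whose sisters merely stayed together longer could be reported as having larger cells.

Under your conditions it will be missed. For reasons still unknown, live *D. radiodurans* puts BADA into its peripheral wall during a 30-minute pulse, while its septa remain essentially unlabelled despite growing. That contrast is useful for following regional growth through a chase, but it cannot separate sisters. Revise the protocol before running it:

1. After the first 15 minutes in BADA, add Nile Red to 15 µM. Continue for 15 minutes, wash, and image promptly.
2. Inspect each channel by itself. Expect a green perimeter, with septa visible only in red, and don't rely on seeing yellow in the overlay.
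3. Segment on the Nile Red membrane signal, applying one rule for incomplete septa to both strains.
4. Check a sample of contours by eye, confirming that any green outline crossed by a complete red septum is counted as two cells.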